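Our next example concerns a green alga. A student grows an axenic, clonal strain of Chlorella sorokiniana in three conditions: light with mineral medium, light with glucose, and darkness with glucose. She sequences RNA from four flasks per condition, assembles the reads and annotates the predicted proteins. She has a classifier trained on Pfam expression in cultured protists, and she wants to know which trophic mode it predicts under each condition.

Build each flask's expression profile from the whole assembly, because that gives the classifier the fullest view of what the alga expressed.

With RNA from seawater, we would first have to sort transcripts into species by their resemblance to a reference database. Genes absent from the reference would drop out and appear silent, which can reverse a prediction. There we would repeat the sorting with a second database. But this student has one strain with nothing else growing in the flask. She already knows whose transcripts these are. There is no species binning for a database to distort, so she can proceed in the ordinary way.

First, she quantifies the transcripts in each flask as transcripts per million and totals them by Pfam, following the annotation procedure used for the training data.

Second, she checks the model's completeness rule. If it requires more than 800 expressed Pfams, any flask with 800 or fewer is recorded as having insufficient data.

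Third, she keeps the features the model selected, puts them in the expected order and enters zero for any that were not detected.

Fourth, she applies the scaler fitted to the training data. Fitting a new one to her twelve flasks would change what the numbers mean to the model.

Fifth, she runs the classifier and reports the majority call for each condition, showing the individual flasks so that any split is visible.

Finally, she sums expression by KEGG pathway and asks whether photosynthesis, carbon fixation and catabolism fit the calls and the growth conditions. Cells growing in darkness on glucose cannot be living on light, whatever label they receive. Catabolic transcripts alone say little, since phototrophs make them too.

She can then report her predicted modes. To confirm that the illuminated cells really use the glucose, she would measure its uptake.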